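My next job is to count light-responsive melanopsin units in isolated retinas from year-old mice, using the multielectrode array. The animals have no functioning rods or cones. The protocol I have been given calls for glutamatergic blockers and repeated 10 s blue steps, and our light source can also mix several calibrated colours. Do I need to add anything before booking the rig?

The absence of working rods and cones settles this. I would think harder if I wanted a full count from a retina with those inputs intact. In red-cone mice, short steps under blockade can miss many putative ipRGCs that a drug-free comparison of cone-matched spectra finds. Labs disagree on that gain, so there I would check it with a pilot.

Cone matching serves to separate melanopsin responses from cone responses while the circuit is running. My retinas have no cone response to match and no rod response to saturate, so it is unnecessary.

I'll apply 80 µM DNQX and 130 µM DL-AP4, then deliver ten 10 s steps of 460 nm light, 90 s apart, at 15.7 log melanopsin-effective photons/cm²/s. I'll compare each unit's peak firing with its pre-step baseline as usual. The count will describe units whose firing changes, since spikes can't show weaker currents. I can book the rig and follow the existing protocol.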